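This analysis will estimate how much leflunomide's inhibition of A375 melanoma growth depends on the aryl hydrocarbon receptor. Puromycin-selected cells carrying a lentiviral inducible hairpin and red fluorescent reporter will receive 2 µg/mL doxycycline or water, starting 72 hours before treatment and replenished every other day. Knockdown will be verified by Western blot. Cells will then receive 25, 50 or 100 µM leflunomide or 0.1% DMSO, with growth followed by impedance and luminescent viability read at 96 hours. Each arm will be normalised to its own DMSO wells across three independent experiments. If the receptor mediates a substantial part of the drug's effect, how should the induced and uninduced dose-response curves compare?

I start with what the knockdown should do. Leflunomide activates the aryl hydrocarbon receptor, so if that signal restrains growth, removing the receptor should let treated cells grow better. Seventy-two hours of induction is a reasonable lead time, replenishment should maintain it, and the blot will show how much receptor remains.

My main hesitation is that induced cells also experience doxycycline, hairpin expression and red fluorescent protein. These could slow growth or change spreading, which impedance would register. But each arm is divided by its own DMSO wells, so a proportional change in growth or signal drops out, and the luminescent reading gives me a check that does not depend on attachment. To mislead me, induction would have to alter leflunomide sensitivity itself, or slow division enough to compress the apparent inhibition.

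Could it? Doxycycline can dampen mitochondrial translation, and leflunomide's metabolite inhibits dihydroorotate dehydrogenase, which depends on the respiratory chain. At 2 µg/mL, though, I expect only a modest growth effect in these strongly glycolytic cells, and that interaction would more likely increase sensitivity than imitate protection. I doubt it would erase a substantial receptor contribution. The raw DMSO traces will reveal any marked slowing, and an induced non-targeting hairpin would help if the difference proved small.

I therefore expect the induced curve to lie above the uninduced one, with higher normalised viability and impedance at doses that inhibit growth, and an apparent shift towards higher concentrations. Rescue will probably be partial, particularly at 100 µM, because some receptor survives and receptor-independent effects persist. I would read the fraction of inhibition lost at each dose as an approximate, probably conservative, estimate of receptor dependence.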